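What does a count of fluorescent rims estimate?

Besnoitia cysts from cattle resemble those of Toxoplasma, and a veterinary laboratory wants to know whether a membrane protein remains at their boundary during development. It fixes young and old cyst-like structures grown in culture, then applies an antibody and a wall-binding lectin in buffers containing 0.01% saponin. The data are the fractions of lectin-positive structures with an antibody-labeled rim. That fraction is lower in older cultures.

A rim appears only if protein is present, survives processing, and is reached by antibody. For age t and treatment d, the observed fraction is approximately

F(t,d) = P(t) × R(t,d) × A(t,d),

where P is the true fraction, R the probability of retention, and A the probability of detecting retained protein. Comparing ages measures the change in P only if R × A stays constant. Identical buffers cannot ensure that: in Toxoplasma, continuous saponin increasingly extracts GRA5 as cysts mature.

To bring R nearer one, expose fixed samples to 0.01% saponin for 10 minutes, wash, and finish without detergent. At a given age P cancels, so F(continuous)/F(brief) well below one suggests extraction.

Brief exposure sacrifices access, however, and can leave young walls without lectin signal. Each age therefore also needs continuous-saponin and 0.2% Triton X-100 coverslips. The denominator must include all cysts found by transmitted light and confirmed with a bradyzoite marker, regardless of lectin staining.

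These conditions are borrowed from Toxoplasma, so check them on the youngest and oldest Besnoitia cultures first.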